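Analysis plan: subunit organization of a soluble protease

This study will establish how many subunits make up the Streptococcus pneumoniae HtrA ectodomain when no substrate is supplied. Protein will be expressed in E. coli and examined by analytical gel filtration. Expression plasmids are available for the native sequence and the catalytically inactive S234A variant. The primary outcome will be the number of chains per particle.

The customary first move is to size S234A alone, avoiding self-digestion, and look for a trimer. That would mislead us. The wild-type ectodomain elutes as a monomer, while S234A gives both monomer and hexamer with no substrate added, for reasons still unresolved.

We will therefore also purify the wild type, whose low activity in vitro makes inactivation unnecessary. After confirming that it is intact and active, we will run both proteins on one calibrated column, in one buffer, at matched loads covering our working concentrations. Each peak will be reinjected to test for interconversion. Ambiguous masses will be settled by light scattering or analytical ultracentrifugation.

Conclusions will apply to the soluble construct, since these measurements cannot describe membrane-anchored HtrA in cells. The mutant may substitute in assembly measurements only under conditions where the two profiles agree. Wherever they differ, we will report the wild type's state as the resting state and list the additional species as a property of the S234A preparation.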